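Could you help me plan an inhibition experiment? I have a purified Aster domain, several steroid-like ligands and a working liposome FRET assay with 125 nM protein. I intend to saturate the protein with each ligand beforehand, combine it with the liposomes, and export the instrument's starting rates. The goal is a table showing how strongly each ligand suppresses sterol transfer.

Build your table from reactions started with protein after the ligand has met the membranes. Presaturated Aster can sit nearly idle, for longer as the dose rises, before transferring quickly. Its starting rate therefore exaggerates lasting suppression.

1. Incubate each dose with donor and acceptor liposomes, at 8 µM lipid each, for two minutes. Then add protein.
2. Alongside, incubate protein and ligand at twentyfold final strength for ten minutes, and add 5 µL to 95 µL of liposomes. Match final concentrations and solvent.
3. Collect readings at ten-second intervals for at least ten minutes, normalize to the pre-protein signal, and view every curve.
4. Where transfer starts promptly, tabulate 1 − v(ligand)/v(vehicle), using initial slopes corrected for protein-free drift. Rank within one mixing order only.
5. Where it is delayed, report the steepest slope and the time after protein addition at which that tangent crosses the baseline.

Expect incomplete inhibition both ways. Ligand uptake by membranes is an inferred explanation, which gains support if step 1 nearly eliminates your delay.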